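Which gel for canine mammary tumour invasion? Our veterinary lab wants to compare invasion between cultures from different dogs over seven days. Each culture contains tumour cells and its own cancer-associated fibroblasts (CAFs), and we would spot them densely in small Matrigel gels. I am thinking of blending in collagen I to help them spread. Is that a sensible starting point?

Best answer: Start without collagen. In head and neck cultures seeded this way, it makes gels contract and disintegrate in roughly five days. What works there for a week is 5,000 cells spotted on 30 µL of pure 4 mg/mL Matrigel, preset for two hours. Invasion comes from the feed: complete Endothelial Cell Growth Medium 2, mixed 1:1 with CAF-conditioned DMEM/F12 containing 10% serum. Neither finding is established for canine mammary tumours. Run that recipe for seven days first, photographing whole gels daily, and adopt it if they stay intact and your cells invade.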